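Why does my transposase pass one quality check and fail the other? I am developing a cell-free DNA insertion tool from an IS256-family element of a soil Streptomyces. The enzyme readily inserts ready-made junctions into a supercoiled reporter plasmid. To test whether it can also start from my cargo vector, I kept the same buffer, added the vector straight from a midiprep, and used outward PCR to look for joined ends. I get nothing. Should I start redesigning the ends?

The detail that stands out is "straight from a midiprep," which means your donor is mostly supercoiled. That suits an integration target, but these enzymes can want the opposite topology for the earlier step, in which the ends join into a Figure-eight. Your blank PCR therefore says little about the design of your ends.

Pick a restriction enzyme with one site in the vector backbone, clear of both ends and the adjoining DNA. Digest, clean up, and then add transposase. Run the same quantity of uncut vector in parallel, plus linear vector without protein and a linear version with only one end. Digest the uncut sample after stopping to keep the PCR comparison fair, but do not expect that late cut to rescue joining.

Look for a product equal to the two primer-to-end distances plus a short spacer, and confirm it by sequencing clones. This behavior is documented for ISCth4 in vitro, and its mechanism is untested. Your side-by-side reactions will show whether your enzyme shares it, though they will not predict behavior in cells.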